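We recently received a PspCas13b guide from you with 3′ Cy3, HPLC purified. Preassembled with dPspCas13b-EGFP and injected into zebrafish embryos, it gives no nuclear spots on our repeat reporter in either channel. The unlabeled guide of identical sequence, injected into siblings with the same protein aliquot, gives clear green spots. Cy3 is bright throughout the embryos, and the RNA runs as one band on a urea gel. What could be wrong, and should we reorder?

The likeliest problem is the dye's position. PspCas13b guides carry the protein-binding direct repeat at the 3′ end, where Cy3 can abolish labeling, probably by disturbing folding or recognition. That would explain losing both signals despite intact RNA, as bright Cy3 only shows delivery. I'd reorder with 5′ Cy3, on the spacer end, and an unmodified repeat ending in 3′-OH, after a quick check:

1. Run both guides with and without protein on a native gel. A poor shift with only the labeled guide confirms a loading defect.
2. If both shift, the dye may still impair targeting, but first check the delivered sequence and RNA concentration, then inject at matched doses.

Order a small HPLC-purified batch and use about one guide per protein, since excess Cy3 guide adds background. Test it beside your unlabeled guide, scoring nuclear spots in green. Meanwhile, that guide remains fine for imaging. Send us the lot number and gel so we can review the synthesis.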